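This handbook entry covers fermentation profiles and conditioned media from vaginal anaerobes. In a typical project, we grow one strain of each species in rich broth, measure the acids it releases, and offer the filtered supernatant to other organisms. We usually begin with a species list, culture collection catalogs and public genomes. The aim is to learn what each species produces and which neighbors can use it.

Demonstrate the pathways of interest in the actual strain before making a large batch. Ordering the type strain by default can remove a metabolite from the whole project. For Gardnerella vaginalis fermentation, use a producer such as UPII 315-A. The type strain, ATCC 14018, secretes no detectable formate, probably because of a premature stop codon in its pyruvate formate-lyase gene.

1. Write down the enzymes needed for each product, including accessory proteins. Pyruvate formate-lyase, for example, cannot work without its activating enzyme.
2. Survey those genes across the species, so that you know what a typical copy looks like.
3. Examine each candidate's own coding sequences for stops, frameshifts and truncations. Take particular care here, because damaged genes still return homology hits, and a species table may reflect just one isolate.
4. Select a correctly identified strain with intact genes, and assay triplicate anaerobic cultures at about 48 hours. Subtract matched sterile broth, which may already contain acids. Let type status or popularity decide only between strains that pass.
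5. When formate is weak, test roughly 10 and 100 mM pyruvate. Record growth too, since the extra substrate inhibits some isolates.
6. Trace formate to pyruvate formate-lyase with 1 mM sodium hypophosphite. Expect roughly a tenfold drop with little loss of growth, which is why a dense culture cannot vouch for the pathway.
7. Include recipients that encode a consuming enzyme, such as formate dehydrogenase, because many vaginal bacteria leave formate untouched.
8. Follow formate and pH in inoculated and mock-inoculated sterile supernatant to distinguish consumption from drift. Slow growers need about five days.
9. Count viable cells with and without 20 mM formate, because uptake alone does not establish a benefit.

This guidance rests on few isolates in rich media, so check more strains before generalizing yields, and do not apply culture concentrations to the host. Keep the type or original strain for taxonomy and replication.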